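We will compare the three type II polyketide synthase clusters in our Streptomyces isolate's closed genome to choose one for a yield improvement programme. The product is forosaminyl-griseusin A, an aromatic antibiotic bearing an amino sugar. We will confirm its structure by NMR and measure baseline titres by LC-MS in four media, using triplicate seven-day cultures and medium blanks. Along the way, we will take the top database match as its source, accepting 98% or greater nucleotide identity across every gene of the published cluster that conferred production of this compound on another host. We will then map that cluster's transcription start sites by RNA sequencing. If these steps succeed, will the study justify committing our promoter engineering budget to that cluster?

The commitment depends on whether the matched cluster really makes the compound in this isolate. A top database hit alone would be weak evidence, because type II polyketide synthases share conserved core genes while producing quite different molecules. Here, however, the criterion is at least 98% nucleotide identity across every gene of a cluster that has already conferred production of the same compound on another host. That covers the tailoring genes as well as the core, and ties the sequence to a demonstrated function.

The amino sugar raises a separate question, since sugar biosynthesis genes can lie outside a cluster, and a heterologous host can supply missing activities. A few substitutions could likewise alter a tailoring enzyme. However, NMR will establish that the isolate makes the complete glycosylated structure, so all the necessary activities must be present. Any help from elsewhere in the genome would leave the origin of the polyketide scaffold unchanged, and the blanks exclude the medium as the source of the signal.

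One of the other two clusters could conceivably be the producer. For that to mislead the programme, a nearly identical copy of a proven pathway would have to be inactive while a different cluster made exactly its product. This is a remote possibility. The closed genome allows all three to be compared in full, exposing any duplicate pathway, and successful mapping of start sites will show that the chosen cluster is transcribed.

Finally, precursor supply or self-resistance might eventually limit the gain from stronger transcription. That is the ordinary uncertainty of yield improvement, and it gives no reason to prefer another cluster. Triplicate titres in four media provide a suitable baseline for measuring progress.

Yes, if these steps succeed, the study will justify committing the promoter engineering budget to that cluster. The assignment can be held with high confidence, and the work should go ahead as planned.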